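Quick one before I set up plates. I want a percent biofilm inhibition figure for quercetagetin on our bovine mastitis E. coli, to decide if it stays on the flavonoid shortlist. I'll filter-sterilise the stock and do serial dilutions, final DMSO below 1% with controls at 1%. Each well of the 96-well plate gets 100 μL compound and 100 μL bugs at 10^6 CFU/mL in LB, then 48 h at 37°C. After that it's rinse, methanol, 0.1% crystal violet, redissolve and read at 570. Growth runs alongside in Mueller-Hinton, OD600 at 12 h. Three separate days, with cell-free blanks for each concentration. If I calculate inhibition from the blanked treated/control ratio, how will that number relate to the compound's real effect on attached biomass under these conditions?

The crystal violet plate assay was developed on firmly adherent bacteria such as staphylococci. It assumes that the film survives rinsing and that retained dye comes from cells and matrix. E. coli generally suits it, although some mastitis isolates attach weakly in LB at 37°C. That would only undermine your ratio if the control sat close to its blank, which you'll see on the first plate.

Quercetagetin could challenge the second assumption, since it is a coloured polyphenol that can oxidise and leave deposits over 48 hours. However, the parent compound absorbs little at 570 nm, rinsing and methanol remove most of it, and your blanks at each concentration capture deposits formed in the medium, provided they go through the whole procedure. Extra staining that occurs only with cells would escape those blanks, but there is no particular reason to expect it to rival the biofilm signal at soluble doses.

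DMSO can also affect growth and attachment, and your controls contain somewhat more than the treated wells. At 1% or less, though, E. coli growth is usually barely affected, and any biofilm shift is likely to be modest. It could blur a marginal result but is unlikely to create or hide substantial inhibition. Bringing every well to 1% is an easy way to remove the difference.

Your figure, 100 × (1 − blanked treated/blanked control), should therefore be a fair estimate of the real reduction in attached biomass at 48 hours, and good enough for the shortlist. It includes any reduction caused by poorer growth. The 12-hour Mueller-Hinton reading will flag clear antibacterial activity, although it cannot establish a biofilm-specific mechanism in LB. Go ahead and set up the plates.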